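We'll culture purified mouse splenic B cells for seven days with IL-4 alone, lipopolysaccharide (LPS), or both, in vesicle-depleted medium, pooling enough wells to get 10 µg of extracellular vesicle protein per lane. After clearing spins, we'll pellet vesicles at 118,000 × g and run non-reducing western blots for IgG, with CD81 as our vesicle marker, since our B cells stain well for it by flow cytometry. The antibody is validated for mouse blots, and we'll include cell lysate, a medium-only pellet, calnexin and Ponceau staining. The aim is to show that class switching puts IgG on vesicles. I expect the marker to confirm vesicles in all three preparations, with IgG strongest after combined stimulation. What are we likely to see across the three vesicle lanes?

I start with the cells that have to make these vesicles. LPS drives proliferation, antibody secretion and some switching, mainly to IgG3 and IgG2b. Adding IL-4 redirects switching towards IgG1. IL-4 alone prolongs survival somewhat but is not a mitogen, so by day seven I expect a sparse, largely unswitched culture with considerable death.

Next, CD81 has to get from the cell into the medium. Flow staining shows that it is on the surface, but says nothing about how much is exported. That requires sorting into vesicles and their release, and B-cell vesicle release depends strongly on activation. The IL-4 cells could stain well and still shed very little CD81.

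Does pooling to 10 µg compensate? It would if the pellets were equally rich in vesicles, but the spin also collects residual medium protein, aggregates and small fragments of dead cells. Pooling many poorly secreting wells scales up that background along with the vesicles. I could have equal Ponceau staining and very unequal vesicle loads. The medium-only pellet and calnexin will help identify the background, but cannot make the lanes equivalent.

Detection is less worrying. Non-reducing conditions suit CD81 antibodies, the antibody is validated, and the lysate provides a positive control. A blank vesicle lane beside a positive lysate would therefore suggest little CD81 in that pellet, though it would not prove that vesicles were absent.

IgG has two routes into the pellet. It can travel as membrane-bound receptor on vesicles, or be secreted and then carried down as aggregates or adsorbed antibody. Both should increase with switching, and the medium-only control contains no secreted mouse IgG to distinguish them. Even a strong band would initially show only that IgG pellets.

So I expect CD81 to be faint or undetectable with IL-4 alone, with little or no IgG. LPS alone should give CD81 and some IgG. Combined stimulation should give clear CD81 and probably the strongest IgG, at roughly 150 kDa or above, although that ranking depends on the antibody's subclass preference. I would run the blot without treating the IL-4 lane as a matched load of unswitched vesicles, and claim IgG on vesicles only if it also floats with CD81 in a density gradient.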